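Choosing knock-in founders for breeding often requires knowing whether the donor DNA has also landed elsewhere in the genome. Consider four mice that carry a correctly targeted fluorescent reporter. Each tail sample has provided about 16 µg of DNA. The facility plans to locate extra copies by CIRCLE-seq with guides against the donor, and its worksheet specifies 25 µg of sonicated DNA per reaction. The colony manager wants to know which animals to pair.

Prepare the circles by enzymatic fragmentation before resampling any founder. The worksheet assumes about 1% recovery, whereas replacing sonication can yield several percent and bring an existing biopsy within reach. This improvement has little replication behind it, so verify it on one sample first.

Digest 3.5–4 µg to roughly 300 bp under EDTA-free conditions, and proceed through adapter ligation, exonuclease selection and circularization. Recovery is the final circle mass over the starting mass. Two guide reactions and a control consume 750 ng, so each founder must supply 750 ng divided by recovery. That means 75 µg at 1%, but only 12.5 µg at 6%. Take further tissue only if a shortfall remains.

Cleave each animal's circles with guides near either end of the donor, sequence them, and map the flanking DNA. Confirm every candidate insertion by junction PCR before excluding a founder, as more than half may fail confirmation. Favor animals without confirmed extra copies, remembering that long homology arms, repeats and missing guide sites can all conceal an insertion.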